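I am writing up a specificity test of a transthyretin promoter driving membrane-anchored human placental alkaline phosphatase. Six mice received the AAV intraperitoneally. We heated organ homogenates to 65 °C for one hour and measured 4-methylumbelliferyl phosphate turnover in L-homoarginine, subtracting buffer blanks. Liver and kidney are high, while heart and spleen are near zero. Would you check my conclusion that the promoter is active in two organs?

Endogenous phosphatase activity in mouse kidney can remain high after the treatments you used, and subtracting buffer does nothing to remove it. Regard your second organ as probable background. The evidence for this effect comes from few animals, so check it under your own conditions.

Assay all four organs from several matched, vehicle-injected mice together with treated samples. Read enzyme amounts from a placental phosphatase standard curve, correct for protein, and report each treated-minus-vehicle difference with its confidence interval. Add histochemistry on whole pieces and sections, with vehicle tissue and a known positive.

Renal expression requires both a surplus over vehicle and support from staining or reporter transcripts. Comparable high readings with negative staining justify dropping kidney from the comparison, with an explanation. Your liver result holds if control livers are low.

If you cannot obtain controls, write: "Renal expression remains unresolved because endogenous heat-stable phosphatase could account for the high kidney activity." Finally, confirm by qPCR that vector reached heart and spleen before calling the promoter silent there, and restrict the claim to your capsid, route and dose.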